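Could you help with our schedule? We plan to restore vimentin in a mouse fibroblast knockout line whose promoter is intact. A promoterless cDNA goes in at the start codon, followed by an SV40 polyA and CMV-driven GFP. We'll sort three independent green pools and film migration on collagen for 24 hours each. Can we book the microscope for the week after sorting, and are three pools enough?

Both answers depend on something your schedule takes for granted, namely that passing the selection means having the function. When the function needs more than the selection does, success is overcounted, and replicates repeat the error. People screening freeze protectants see this when light scattering stays flat although most of the protein has already aggregated.

Your sort asks only that CMV be active. Vimentin must come from its own promoter, so three bright pools could agree beautifully that "restoring" it does nothing.

There is a specific precedent at SH2D1A in human T cells. A self-driven reporter just downstream can mark about half the cells while the cDNA makes essentially no protein, even with a polyA between them. One promoter may be suppressing the other. Other loci cope, so yours needs testing.

Book the microscope after a pilot stain against wild-type and knockout cells. Divide the background-corrected vimentin-positive fraction by the green fraction. If it is near one, with normal intensity, three pools are a reasonable start. If it is low despite correct junction PCR, allow time to rebuild as stopless cDNA-P2A-GFP without CMV. That design restores expression at SH2D1A, and your repeat stain should show whether it does for vimentin.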